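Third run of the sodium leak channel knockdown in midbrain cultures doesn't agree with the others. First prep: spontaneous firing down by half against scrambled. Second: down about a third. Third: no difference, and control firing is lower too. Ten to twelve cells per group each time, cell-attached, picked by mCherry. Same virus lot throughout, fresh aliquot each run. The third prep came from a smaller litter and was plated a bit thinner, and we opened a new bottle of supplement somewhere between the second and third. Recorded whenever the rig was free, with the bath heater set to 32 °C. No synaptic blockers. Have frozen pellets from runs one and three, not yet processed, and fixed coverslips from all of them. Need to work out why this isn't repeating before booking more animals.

My best bet is that the third culture was less mature or less healthy, leaving little leak-driven firing to remove. The controls dropped too, which points to the prep, and both thinner plating and the new supplement could do that. Runs one and two agree reasonably well for ten to twelve cells, so I have one odd prep to explain.

Recording whenever the rig was free is the next suspect, because culture age and days since transduction may have differed. An early recording would give both slower controls and incomplete knockdown. I may also have sampled different neurons, since mCherry marks transduction rather than dopaminergic identity, and without blockers their firing partly reflects network input. Failed virus is less likely with the same lot and fresh aliquots, and wouldn't explain the controls.

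I can check most of this without animals. First I'll match recording dates to culture age and plot every cell by prep, with confidence intervals, to see whether run three really excludes a one-third reduction. Then I'll run NALCN qPCR on the pellets and stain all three sets of coverslips for TH, MAP2 and mCherry. Similar knockdown with fewer or stunted TH neurons would implicate the culture, while weak knockdown would point to timing or transduction. If few red cells are TH positive, cell selection is a problem.

Next time I'll fix the plating density, making fewer coverslips from a small litter, and book the rig for a set window, around 10 to 14 days after transduction. I'll alternate groups blind, add 10 µM NBQX, 50 µM AP5 and 10 µM gabazine, and measure temperature beside the coverslip, since the heater setting can mislead. If the supplement lot changed, I'll split that prep between lots.

I'll book one prep once those checks are back, and keep run three in the analysis. If firing still varies, I'll measure the leak directly as the holding current change when NMDG replaces sodium, in TTX.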